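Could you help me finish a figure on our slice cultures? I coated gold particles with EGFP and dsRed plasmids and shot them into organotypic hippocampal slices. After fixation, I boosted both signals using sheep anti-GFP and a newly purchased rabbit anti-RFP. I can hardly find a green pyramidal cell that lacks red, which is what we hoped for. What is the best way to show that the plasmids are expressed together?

Most people would start by counting yellow cells. However, a rabbit anti-RFP can recognize EGFP as well, so successful co-delivery and misleading staining could give the same count. How often this happens is unknown, so test your vial.

Shoot slices with EGFP alone, then stain with all your antibodies and image as before. If green cells stay red-negative across your experimental brightness range, proceed with counting. If they show red that depends on anti-RFP, switch to a validated antibody, or score native dsRed without anti-RFP, accepting some missed dim cells.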